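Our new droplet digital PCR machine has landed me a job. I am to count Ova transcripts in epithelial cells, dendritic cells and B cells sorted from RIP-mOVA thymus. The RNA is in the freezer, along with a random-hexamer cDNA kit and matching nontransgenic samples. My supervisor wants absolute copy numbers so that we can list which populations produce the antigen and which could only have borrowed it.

Droplets will count whatever I reverse-transcribe, and hexamers copy both strands. Antisense might be why this line looks broadly positive by qPCR, dendritic cells included, while RIP-OVAhi signal stays within mature medullary epithelium. I therefore cannot rely on the promoter.

Before spending the RNA, I will split it three ways: reverse primer for sense (S), forward primer for antisense (A), and enzyme without primer for background. Heavy self-priming will mean switching to tagged primers. After subtracting background, I will tabulate S and S/(S+A). Dendritic cells might really contain sense RNA, so I will also check in situ.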